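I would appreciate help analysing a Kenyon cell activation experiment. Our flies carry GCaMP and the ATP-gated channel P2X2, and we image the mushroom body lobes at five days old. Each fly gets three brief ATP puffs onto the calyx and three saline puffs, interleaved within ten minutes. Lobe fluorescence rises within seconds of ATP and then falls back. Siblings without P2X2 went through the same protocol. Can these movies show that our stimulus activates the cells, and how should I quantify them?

Yes, ordinary analysis of the lobe signal will answer that. Axonal calcium becomes a poor guide when a channel has been altering a neuron's activity for days. Kenyon cells expressing NaChBac, for instance, can regain normal terminal responses while hardly spiking, and that calls for spike counts against injected current. Your channel opens when you supply ATP, and you compare each fly with itself seconds earlier. There has been no prolonged drive for the cells to adjust to.

Proceed as follows.

1. Correct the movies for motion, and reject trials in which the puff pushed the lobe out of focus. Apply the same rule to ATP and saline.
2. Outline the lobe on the mean anatomical image and keep that outline for all of the fly's trials. Subtract background measured in a nearby unlabelled area.
3. Define F0 as the mean fluorescence over the few seconds before each puff, and calculate ΔF/F = (F − F0)/F0.
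4. Average ΔF/F over one fixed response window. Check that fluorescence has returned to baseline before the next puff.
5. Average the three repeats of each stimulus, then subtract saline from ATP to obtain one value per fly.
6. Compare those values between P2X2 flies and their siblings, using Welch's t-test or a rank test as appropriate. Show every fly, and give the difference with its confidence interval.

Saline accounts for the mechanical effect of puffing, while the siblings account for effects of ATP that do not involve the channel. A rise that depends on both ATP and P2X2 supports the conclusion that your stimulus activates Kenyon cells. Report it as an evoked calcium response, since you have not calibrated it in spikes per second. You do not need to add patching or cell-body imaging to make that claim.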